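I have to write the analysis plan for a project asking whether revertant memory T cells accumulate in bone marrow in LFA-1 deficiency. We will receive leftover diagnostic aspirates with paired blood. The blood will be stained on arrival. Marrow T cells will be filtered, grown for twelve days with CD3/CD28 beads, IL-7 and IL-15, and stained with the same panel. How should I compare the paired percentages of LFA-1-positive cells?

Before picking a test, I notice that only one member of each pair gets to multiply. A percentage taken after growth blends two things, how common the cells were and how well they reproduced, and statistics can't separate them from that number alone.

Blood revertants in this disease can fail to divide with CD3/CD28 while deficient cells expand normally, possibly because they are terminally differentiated. That rests on few patients, and marrow cells given these cytokines might behave differently. Still, if they stall, a true 10% would read as about 0.6% once the rest had grown 20-fold. I could report that revertants avoid the marrow when they actually gather there.

My plan will specify paired ratios from uncultured samples only. Marrow gets stained on arrival, like blood, and I'll compare frequencies within matching memory subsets, split by CD4, CD8 and γδ. Cells for confirmatory sequencing get sorted then too, with no reliance on growing them afterwards. If any marrow is left, a small division-dye assay with counts, gated separately on positives and negatives, should show whether this protocol loses revertants as I suspect. I won't use it to reconstruct starting frequencies, and a sample that is stained only after expansion will be entered as missing, never as zero.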